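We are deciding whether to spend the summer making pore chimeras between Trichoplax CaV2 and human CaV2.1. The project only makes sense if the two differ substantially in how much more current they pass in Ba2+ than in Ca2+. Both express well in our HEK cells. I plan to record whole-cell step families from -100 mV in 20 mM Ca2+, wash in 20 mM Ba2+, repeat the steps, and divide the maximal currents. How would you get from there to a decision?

Make sure the ratio is stable first, by placing a 50 ms prepulse to -200 mV immediately before every test step. Without it, Trichoplax CaV2 loses Ba2+ current from pulse to pulse while its Ca2+ current holds steady. Your ratio would depend on how many pulses the cell had received, and could suggest a severalfold species difference that you would wrongly take as a fixed property of the pore. Even 60 s rests at -100 mV do not prevent the loss.

1. Choose cells with roughly 100 pA of Ca2+ current, so that voltage error stays small when Ba2+ enlarges it.
2. Program a short baseline at -100 mV, then 50 ms at -200 mV, then a direct jump to the test voltage. Try 200 ms steps, and confirm that the current has time to peak.
3. Cover -50 to +80 mV, returning to -100 mV for 30 s between sweeps. Ordinary recovery from inactivation is also slow, so shorten this only if repeated responses stay constant.
4. Use this waveform for both channels in both ions. Human CaV2.1 does not need the prepulse, but the protocols should match.
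5. Validate it by repeating a +10 mV step with and without the prepulse in each ion, plotting peak against pulse number. The prepulse should flatten the Trichoplax Ba2+ series and leave Ca2+ responses alone. Monitor leak for seal damage.
6. Divide each cell's maximal Ba2+ current by its maximal Ca2+ current. For Trichoplax, look near 0 and +20 mV, respectively.

Expect both channels to pass roughly half again as much current in Ba2+, and build chimeras only if a substantial difference remains. The mechanism is unknown and these settings may not be optimal, so keep step 5. Decay that appears in both ions or survives the prepulse probably has another cause.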